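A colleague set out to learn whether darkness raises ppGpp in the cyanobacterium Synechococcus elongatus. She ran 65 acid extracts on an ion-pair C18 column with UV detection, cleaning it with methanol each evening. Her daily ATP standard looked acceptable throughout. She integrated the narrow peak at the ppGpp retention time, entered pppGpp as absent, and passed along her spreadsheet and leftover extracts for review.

The natural first check is the ATP standard, but it cannot vouch for ppGpp. After a few dozen injections, some ppGpp may spread into a flat shoulder that narrow integration misses. Retained divalent metals are the suspected cause. The evidence comes mainly from E. coli, so she should test her own column by injecting ppGpp standard before and after chelation.

Once pH 8 tolerance is confirmed, she should pass through 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA at pH 8.0, then at once 30 mL of 5% acetonitrile. These starting volumes suit a 150 × 4.6 mm column. Methanol cleaning and ion-pair reloading come last. If the standard sharpens, the extracts need rerunning, with EDTA every 20–25 injections and a ppGpp check every ten.

The entry for pppGpp is also unsupported, because this separation can miss it even after washing. She should add plausible amounts of both compounds to an extract and, if they cannot be quantified, move them to a separate strong anion-exchange run.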